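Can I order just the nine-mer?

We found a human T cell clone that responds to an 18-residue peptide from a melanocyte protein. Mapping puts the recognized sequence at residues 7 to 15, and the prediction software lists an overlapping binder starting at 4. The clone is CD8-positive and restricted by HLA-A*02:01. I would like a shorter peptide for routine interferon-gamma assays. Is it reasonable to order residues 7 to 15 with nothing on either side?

Best answer: Long screening peptides often contain several potential binders, and mapping identifies the one your clone sees. With class II molecules, the peptide extends out of an open groove, and native residues up to four positions before the core can add severalfold to potency. There you would keep them by default, even if they overlapped another register. HLA-A*02:01 is class I, however. Its groove has closed ends that hold the peptide's termini, so that concern does not apply. Order residues 7 to 15 with free termini and titrate as usual.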